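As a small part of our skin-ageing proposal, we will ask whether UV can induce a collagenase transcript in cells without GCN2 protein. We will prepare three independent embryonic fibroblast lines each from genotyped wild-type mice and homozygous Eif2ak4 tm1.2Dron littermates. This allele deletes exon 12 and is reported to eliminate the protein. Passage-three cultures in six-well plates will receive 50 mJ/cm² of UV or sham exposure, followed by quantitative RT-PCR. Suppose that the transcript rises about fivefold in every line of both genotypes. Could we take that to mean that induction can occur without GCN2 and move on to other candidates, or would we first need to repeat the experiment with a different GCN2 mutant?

It helps to trace GCN2 from the gene to the cells in the well. Removing exon 12 takes out an essential part of the kinase region, and the allele is reported to leave no protein. Your embryos are genotyped homozygotes, so their fibroblasts have no intact copy to express. Any protein supplied by the egg will have disappeared long before passage three.

Could something functional survive anyway? Some exon deletions leave a shortened product, but here even a trace would be expected to lack kinase activity, and nothing you describe contradicts the reported loss. A few maternal cells could enter during dissection, but they would hardly produce a full wild-type response in three independent lines.

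Next the cultures are irradiated, incubated and harvested. Medium changes and handling can induce collagenase, but the sham wells share those steps. Cells killed by UV may float off and be discarded, so the RNA mainly represents survivors. Those survivors still lack GCN2, so the inference holds. UV can also lower a reference transcript and inflate a ratio, but producing the whole effect would take a shift of more than two PCR cycles, which would be conspicuous in ordinary analysis with equal RNA input.

Now consider how much you are claiming. Cells that have always lacked GCN2 might compensate through another pathway, and GCN2 might matter at other doses or in adult skin. That would limit a claim that it never contributes. You are asking only whether induction can happen without it, and induction through a compensating pathway still counts. A second mutant would largely ask the same question again.

Yes, you could move on without another mutant. A fivefold rise in every line of both genotypes would make me confident that UV can induce this transcript without GCN2 in embryonic fibroblasts under your conditions.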